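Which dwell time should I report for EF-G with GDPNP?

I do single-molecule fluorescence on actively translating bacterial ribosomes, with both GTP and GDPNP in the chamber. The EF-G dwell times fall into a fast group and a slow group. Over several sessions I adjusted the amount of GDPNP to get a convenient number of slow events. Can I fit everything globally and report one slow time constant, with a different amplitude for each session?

Best answer: Fast events arise when EF-G hydrolyzes GTP and leaves, or visits without doing anything. Slow ones arise when it engages carrying GDPNP. The kinetics suggest that the analog can slip out while the protein stays put, although this has not been seen directly. Incoming GTP then permits release, while incoming GDPNP restarts the wait. More analog can therefore lengthen slow events severalfold besides making them more frequent, and your shared time constant would hide that. Test it as follows.

Start by predicting the longest dwell from τ ≈ τ0(1 + aR). Here R is analog divided by GTP, τ0 is the inverse of the analog's dissociation rate, and a is its capture efficiency relative to GTP. Set a = 1, estimate τ0 from one existing session, and leave a twofold margin, because the formula is only an untested planning aid.

Next, aim for a dye that survives about ten times that dwell, or correct through 1/τobserved = 1/τ + 1/τbleach. A bleaching lifetime equal to the dwell halves your answer. Take movies several minutes long, and enter unfinished events as censored.

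Now comes the essential experiment. Hold total nucleotide constant and collect at least three well-spaced ratios, such as 1:6, 1:2 and 2:1, alongside a GTP-only control. If you can see ribosome steps, set aside unproductive visits and measure from step to departure.

Fit every condition independently by maximum likelihood, using p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). Leave the slow fraction f free, since it can fall well below the analog's share of the nucleotide.

A rising f with flat τslow is consistent with EF-G departing still holding analog, and one lifetime will do. A rise in both points to exchange, so report a lifetime for each ratio. Confirm that long events have unbroken fluorescence, as dark gaps could signal a new protein arriving.

Finally, pick your routine mixture by its yield of complete slow events per movie, since longer stalls and bleaching eat into the gain from more analog.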